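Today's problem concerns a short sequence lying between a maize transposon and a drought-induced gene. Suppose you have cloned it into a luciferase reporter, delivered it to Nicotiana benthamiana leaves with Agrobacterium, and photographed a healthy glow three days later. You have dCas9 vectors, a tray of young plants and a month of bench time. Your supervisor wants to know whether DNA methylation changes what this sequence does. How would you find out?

Most people would aim a methyltransferase at it and watch the light. That assumes the T-DNA stays unmethylated. But the leaf may methylate your element itself, leaving so little to add that a real response disappears. So always try removing methylation too, using dCas9 fused to the human TET1 catalytic domain.

First, make sure the element sits upstream of a minimal promoter. Then design central and terminal guides, and deliver each separately. Editing appears to be local, so an end guide may miss the cytosines that matter.

Pair every guide, plus a scrambled one, with active TET1, dead TET1 and dCas9 alone. Add a methyltransferase and its dead version, since your element may escape host methylation. Include a minimal-promoter-only reporter and a known methylation-independent element. Neither should respond.

Compare patches within leaves and calculate:

R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1).

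Test log R against zero across plants. R below one means methylation supports activity, and R above one means it represses activity. For a methyltransferase, swap those readings. If dead TET1 or bare dCas9 produces a similar shift, suspect binding.

Next, bisulfite sequence the reporter from scrambled and targeted patches. A high baseline favors the TET1 test, and a low one favors the methyltransferase. Unless methylation changed, a null is inconclusive. This check matters because the evidence is thin: host methylation has been inferred rather than measured, a weak methyltransferase could look the same, and no typical effect size is known.

If the leaf seems saturated, add methylation in Saccharomyces cerevisiae, which has none. Integrate the element upstream of an aureobasidin A resistance gene and express dCas9-MQ1(Q147L). Compare growth on the drug with targeting and scrambled guides across at least eight colonies, and check that methylation inhibitors reverse the effect. Yeast lacks plant regulators, so a negative there leaves your maize question open.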